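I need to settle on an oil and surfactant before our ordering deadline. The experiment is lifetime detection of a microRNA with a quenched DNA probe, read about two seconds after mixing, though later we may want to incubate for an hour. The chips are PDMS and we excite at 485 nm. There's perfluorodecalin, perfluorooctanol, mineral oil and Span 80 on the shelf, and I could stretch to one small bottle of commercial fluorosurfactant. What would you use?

Buy the fluorosurfactant, choosing a PEG-based one supplied at about 2% in HFE-7500 or FC-40. It limits sticking of probe and RNA at the interface, keeps droplets stable for an hour and adds little background at 485 nm. Get it ready dissolved, because it may not dissolve well in perfluorodecalin. At a few microlitres per minute, 10 mL gives dozens of hours.

Of your shelf options:

- Perfluorodecalin with 10% perfluorooctanol is a reasonable fallback for the two-second read and for setting up. Start with 150 mM NaCl in every aqueous inlet, since at low salt this interface can distort a probe's decay even if the buffer works in a cuvette. Your probe may need a different amount, so raise the salt in both formats until the decays agree. Droplets merge on contact, though, so it won't suit incubation.
- Mineral oil with 2 to 3% Span 80 can hold droplets for an hour, but is viscous and more prone to background and dye leakage.

Treat the channels with a fluorosilane so the oil wets them. For the hour's incubation, collect into a capped tube and reinject, since droplets lose water through PDMS. Keep the perfluorooctanol away from those samples, as it breaks emulsions.

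On the first day, record blank, probe-only and fully hybridised droplets as references, and check them against cuvette decays in the same buffer. At nanomolar concentrations, hybridisation will be far from complete after two seconds, so a small early signal needn't mean the oil is at fault.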